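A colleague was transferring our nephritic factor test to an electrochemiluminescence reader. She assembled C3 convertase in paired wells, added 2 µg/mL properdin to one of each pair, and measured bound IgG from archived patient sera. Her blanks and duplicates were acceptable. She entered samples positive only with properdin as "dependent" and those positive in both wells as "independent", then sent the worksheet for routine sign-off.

**Review.** The measurements can stand, but the subtype column should read "undetermined". The "independent" entries may include properdin-inhibited antibodies, which stabilize in serum only when properdin is blocked. The added dose is below circulating levels and may remove only about half their binding, leaving them positive on any sufficiently sensitive reader. Relabeling every sample whose signal fell would also fail, because independent antibodies lose some binding too.

Please test stabilization directly. Supplement each serum equally with normal serum, assemble convertases on rabbit erythrocytes under C5 blockade, and then develop lysis. Follow parallel time courses with and without a properdin inhibitor until each control reaches background. Calculate lysis ratios against matching pooled serum, using separate cutoffs of the healthy mean plus three standard deviations. Reserve "independent" for activity in both arms. Use "inhibited" for activity only with inhibitor and "dependent" for activity only without it, confirming with purified immunoglobulin.

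Finally, replace the paired wells with a properdin titration. Include functionally typed references, since there are no validated thresholds to import.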